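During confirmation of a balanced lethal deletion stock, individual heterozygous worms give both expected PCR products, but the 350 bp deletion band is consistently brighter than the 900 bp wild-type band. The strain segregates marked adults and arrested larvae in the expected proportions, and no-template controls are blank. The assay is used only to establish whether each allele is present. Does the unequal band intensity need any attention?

No, this is normal and needs no attention. Shorter products generally amplify more efficiently, so a 350 bp band will often outcompete a 900 bp band in the same reaction, even though a heterozygote starts with equal copies of each allele. Endpoint brightness isn't a measure of allele dosage.

You have both products from individual worms, blank negative controls and the expected segregation, so I'd record the stock as confirmed and keep the assay as it is. Just include a known heterozygote in future runs, particularly when genotyping arrested larvae, to show that the weaker wild-type product amplified before you call anything homozygous for the deletion.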